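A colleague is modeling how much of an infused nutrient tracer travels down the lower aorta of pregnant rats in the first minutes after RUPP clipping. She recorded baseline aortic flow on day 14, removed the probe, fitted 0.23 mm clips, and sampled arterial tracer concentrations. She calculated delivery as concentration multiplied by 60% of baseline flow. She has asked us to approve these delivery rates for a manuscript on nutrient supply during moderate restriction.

Measure flow with the clip in place before calculating any delivery rate. This gap initially lets through only about 15% of baseline, despite the model's reputation for a 40% reduction. Her rates could therefore be roughly four times too high. That estimate has limited support and should not replace a measurement.

In comparable dams, she should position a transit-time probe beyond the clip site, between the renal arteries and the iliac bifurcation. Under unchanging anesthesia, she should record ten minutes unclipped and five minutes clipped. Percentage reduction equals 100 × (1 − clipped flow / unclipped flow). She can then replace 60% with the measured remaining fraction, carry its uncertainty into the delivery rates, and relabel the existing experiment as severe. These rates describe aortic transport and do not give placental delivery directly.

Conclusions about a 35–40% restriction require new animals. She should begin around 0.43 mm, keep 0.38 and 0.48 mm available, and repeat the recordings, widening slightly for excessive reductions and narrowing slightly for insufficient ones.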